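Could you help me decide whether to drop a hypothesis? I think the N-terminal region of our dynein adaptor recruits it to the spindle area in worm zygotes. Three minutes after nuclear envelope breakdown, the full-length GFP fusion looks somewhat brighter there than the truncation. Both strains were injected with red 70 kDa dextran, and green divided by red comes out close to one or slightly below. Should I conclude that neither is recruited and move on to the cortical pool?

Replace the dextran reference with polyethylene glycol (PEG) before judging either construct. Dextran builds up in the spindle area once the envelope opens, so your division may have cancelled real recruitment. Another dextran size is unlikely to help, since different sizes build up almost together.

Inject both strains with nonreactive rhodamine-PEG, trying 20–40 kDa first, and allow at least three hours. That size is an estimate, and support for PEG is thin, so test it alone too. It should be excluded from intact pronuclei and later reach roughly cytoplasmic brightness, matching free GFP in separate embryos. If it gets clearly brighter, switch dye or polymer.

Mask the centrosomes and divide each channel's spindle mean by its whole-embryo mean before pronuclear growth. Without early frames, use concurrent cytoplasm for both channels. Call this N, and take E = N_GFP/N_PEG after PEG levels off. Report both, expecting them to agree.

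Compare constructs at matched times after tracer entry. If full-length E exceeds one and the truncation's is reproducibly lower, the region contributes to enrichment, though specific binding needs another test.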